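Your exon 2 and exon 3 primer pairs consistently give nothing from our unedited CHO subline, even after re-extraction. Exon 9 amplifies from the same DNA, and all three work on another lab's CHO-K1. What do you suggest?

My best bet is that your subline has a deletion or rearrangement covering exons 2 and 3. The CHO-K1 result shows that the primers work, and exon 9 shows that your DNA amplifies. CHO genomes are heavily rearranged, and some loci are present in only one copy, so a single event could remove both exons.

Less likely, the two reactions are marginal, perhaps because the region is GC-rich, and something in your extracts tips them into failure. Primer-site variants come last, since they would have to disrupt both pairs.

I would work through it in this order:

1. Run both pairs on your DNA, CHO-K1 DNA and a mixture, using about 25 ng of each. If the mixture fails too, suspect inhibition and dilute your DNA tenfold or clean it up. If it amplifies, the problem lies at the locus.

2. Try new, nonoverlapping primers giving 100 to 200 bp products within each exon, with CHO-K1 alongside. Use a 55 to 65 °C annealing gradient, adding 3 to 5% DMSO if the region is GC-rich. If your subline gives bands, amplify and sequence across the original primer sites, then redesign around any variants. Bands from CHO-K1 alone strongly support a deletion.

3. If the exons seem absent, test short amplicons upstream, in exon 1 and in exons 4 to 8. Then run long-range PCR between the nearest retained sites and sequence the junction. If you cannot bridge the gap, copy-number qPCR or ddPCR can confirm the loss, and long-read sequencing can resolve the structure.

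4. Check expression by RT-PCR at both ends of the transcript, and by western blot if you have a good antibody, since the remaining exons could still yield a shortened product.

Hold off on editing these exons meanwhile. If they are missing, your subline may already lack gene function, so test your earliest frozen vial and use that if it is intact, or switch to the CHO-K1. Check the replacement with the junction PCR or a copy-number assay, because cells with one deleted and one intact copy still give normal exon bands and clean wild-type sequence.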